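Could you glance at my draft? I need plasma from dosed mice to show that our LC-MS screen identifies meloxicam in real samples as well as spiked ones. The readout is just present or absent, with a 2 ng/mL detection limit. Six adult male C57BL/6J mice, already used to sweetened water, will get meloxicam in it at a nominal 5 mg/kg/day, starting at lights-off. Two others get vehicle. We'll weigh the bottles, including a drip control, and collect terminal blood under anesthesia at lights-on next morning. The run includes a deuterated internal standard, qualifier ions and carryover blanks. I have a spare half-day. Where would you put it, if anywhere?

A 25 g mouse at 5 mg/kg/day is due about 125 micrograms of meloxicam daily, and since mice do most of their drinking in the dark, it should take in most of that before you collect. Meloxicam is well absorbed orally and binds strongly to plasma proteins, so I would expect concentrations on the order of hundreds of ng/mL, against your limit of 2.

The usual weakness of dosing through water is that you control neither the amount nor the timing. That would matter for estimating exposure, but an animal drinking a tenth of its share should still be positive. Outright refusal is unlikely in mice accustomed to sweetened water, and the bottle weights, corrected for dripping, would reveal a major shortfall. With six dosed animals, one reluctant drinker would not sink the demonstration either.

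Could the drug disappear before sampling? Mice clear meloxicam much faster than people do, so a long gap after drinking would deserve thought. But you are collecting at lights-on, just as their active period ends. Even with a pessimistic one-hour half-life and no drinking for the last four hours, a level of 200 ng/mL would fall only to about 12. Gavage or a pilot time course would add handling or animals without being likely to change a single call.

On the analytical side, real samples contain metabolites that spiked plasma lacks, but the main ones differ in mass from the parent, which circulates in quantity, and your qualifier ions support its identity. The deuterated standard will expose failed extraction or severe suppression. Strong positives could bleed into subsequent injections, which your carryover blanks cover, and the two vehicle mice will show whether the plasma or sweetened vehicle produces an interfering peak. Two would be too few to estimate a false-positive rate, but that isn't your claim.

Nothing here needs the half-day. Go ahead with the experiment as you have written it.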